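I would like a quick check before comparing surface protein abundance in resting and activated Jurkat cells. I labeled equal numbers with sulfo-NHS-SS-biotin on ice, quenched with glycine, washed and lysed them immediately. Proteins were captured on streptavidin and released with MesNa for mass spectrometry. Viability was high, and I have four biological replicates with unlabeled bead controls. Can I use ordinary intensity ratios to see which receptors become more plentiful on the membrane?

Yes. Surface biotin misleads in uptake assays, where label surviving a MesNa strip gets counted as internalized. That leftover varies between labs, so those assays need their own never-warmed, stripped control and sometimes a verified streptavidin block. You lysed immediately after cold labeling, which makes surface biotin exactly the signal you want. Blocking would erase it. Filter out nonspecific binders using your unlabeled controls, normalize as usual, and test the activated-to-resting log ratios across replicates with a correction for multiple testing.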